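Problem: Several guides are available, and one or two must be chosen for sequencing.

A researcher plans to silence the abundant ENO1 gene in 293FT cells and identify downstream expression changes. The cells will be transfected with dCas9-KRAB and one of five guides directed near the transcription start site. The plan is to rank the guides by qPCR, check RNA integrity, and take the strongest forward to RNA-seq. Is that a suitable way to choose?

Assessment: Yes, ranking by knockdown is appropriate here.

That approach can mislead when an abundant transcript is targeted with Cas13d. In transfected 293FT and neuro-2A cells, DjCas13d typically alters hundreds of other genes, even when rRNA appears sound, whereas hfCas13d alters far fewer at similar knockdown. Reports from different labs are mixed, so Cas13d users should start with hfCas13d and compare both enzymes in their own cells using an untargeted reporter.

This experiment uses dCas9-KRAB, which binds DNA and represses transcription. The cells contain no Cas13d, so the abundance of ENO1 RNA gives no reason for that comparison. The ordinary CRISPRi controls apply.

Procedure:

1. Confirm which transcription start site the cells use. Favour guides from about 50 bases upstream to 300 bases downstream, and exclude those with close matches at other promoters.

2. Transfect each guide with dCas9-KRAB in at least three independent replicates. Include non-targeting guides with the same repressor and the same total DNA.

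3. Check that delivery is comparable across wells. If it is low, enrich for transfected cells in the same way in every group.

4. Harvest all groups together, allowing about three to four days for existing RNA and protein to decline. Check RNA integrity to confirm that the samples are fit for library preparation.

5. Measure ENO1 by qPCR against stable reference genes, and rank the guides relative to the non-targeting controls. Confirm protein loss by western blot.

6. Look for neighbouring genes with nearby start sites and measure their expression, because KRAB repression can extend to an adjacent promoter.

7. Sequence two independent effective guides alongside the controls. Give priority to changes shared by both, and test the most important by restoring ENO1 from a cDNA.

Resolution: Take the two strongest guides that spare neighbouring genes forward to RNA-seq as planned.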